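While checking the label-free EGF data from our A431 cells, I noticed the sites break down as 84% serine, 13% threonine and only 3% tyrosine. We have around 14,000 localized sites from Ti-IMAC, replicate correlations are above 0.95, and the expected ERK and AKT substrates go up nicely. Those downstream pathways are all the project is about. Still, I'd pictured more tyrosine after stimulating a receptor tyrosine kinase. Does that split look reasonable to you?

Yes, that split is entirely reasonable. Global Ti-IMAC datasets usually come out at roughly 85 to 90% serine, 10 to 15% threonine and 1 to 2% tyrosine or less. Your 3% is about 420 sites, a healthy number that fits EGF-treated A431 cells with their abundant EGFR.

Stimulation doesn't shift the percentages much because they count distinct sites, so a tyrosine that rises twentyfold still counts only once. Phosphotyrosine is also scarce to begin with, and the receptor passes its signal to kinases such as ERK, AKT and RSK, which phosphorylate many more serines and threonines.

With 14,000 localized sites, correlations above 0.95 and the expected substrates responding, I wouldn't change anything. A phosphotyrosine antibody or SH2 superbinder enrichment would only be worth adding if the project turned toward the receptor and its adaptors.

Go ahead with the differential analysis and kinase substrate enrichment. When you filter for missing values, keep sites seen consistently in just one condition, since some of the strongest EGF responders will be undetectable in the controls.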